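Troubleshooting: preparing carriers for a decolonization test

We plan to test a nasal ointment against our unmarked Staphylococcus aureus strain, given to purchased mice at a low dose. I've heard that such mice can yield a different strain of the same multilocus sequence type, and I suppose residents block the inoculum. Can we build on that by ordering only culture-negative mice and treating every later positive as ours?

No. The mix-up does occur, and blocking by residents is the likely explanation, but it is unproven. Screening can miss carriers, and your facility or inoculum could supply another strain. Excluding carrier cages is worth trying, but you could still test the ointment against the wrong organism. Screen each shipment and keep separately caged sham controls. Before treatment, spa type 14 random colonies per mouse against verified stock, using genome comparison if types are shared or baselines are unknown. Enroll only mice carrying your strain, with that strain absent from baseline cultures and controls.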